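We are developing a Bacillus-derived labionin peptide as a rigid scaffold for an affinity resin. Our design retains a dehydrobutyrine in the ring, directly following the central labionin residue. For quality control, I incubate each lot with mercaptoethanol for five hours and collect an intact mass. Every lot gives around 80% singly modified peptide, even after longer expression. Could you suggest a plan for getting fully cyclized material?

Verify the rings independently first, because you may already have it. Require no iodoacetamide uptake, suppressed fragmentation within the rings, and labionin rather than lanthionine by LC-MS after hydrolysis and derivatization.

Closing labionin can turn the adjoining dehydrobutyrine into a good thiol acceptor, however hindered it looks, and longer expression would not cure that. The evidence covers just one scaffold, so run a dehydrated linear analog alongside yours. If it stays unlabeled while verified lots steadily gain one 78 Da adduct, drop low labeling as a release criterion.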